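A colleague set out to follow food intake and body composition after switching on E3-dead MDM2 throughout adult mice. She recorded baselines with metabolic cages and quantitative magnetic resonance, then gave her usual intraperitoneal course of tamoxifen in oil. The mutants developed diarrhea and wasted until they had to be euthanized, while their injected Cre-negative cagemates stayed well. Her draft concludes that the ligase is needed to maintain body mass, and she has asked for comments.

The conclusion is premature, because the wasting may depend on where the tamoxifen went. This allele leaves p53 abundant and ready to respond to stress. Abdominal injection can then severely damage the intestine in mice that would otherwise tolerate the genotype. Neither the baselines nor the cagemates can reveal this, since neither combines the switched allele with the injection.

She should add subcutaneous dosing to her animal protocol and repeat the induction in a few mutants and Cre-positive wild-type littermates. For mice over 20 g, a 20 mg/mL stock is given as 150 µL on the first day and 100 µL on each of the next three, rotating sites over the back and watching for leaks. She should weigh daily and examine the gut 5 and 10 days after starting.

Allele-specific PCR and p53 staining should then be compared with tissue from her first cohort. If switching matches and the mice hold their weight, the draft's claim fails. Support for this approach comes from few animals, and oil itself is only a suspected cause.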